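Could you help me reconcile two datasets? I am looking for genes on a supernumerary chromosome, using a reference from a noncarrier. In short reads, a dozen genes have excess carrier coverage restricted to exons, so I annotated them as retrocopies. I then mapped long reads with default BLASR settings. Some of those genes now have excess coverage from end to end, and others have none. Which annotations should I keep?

Treat all twelve as provisional, because each read type can mislead you in a different way.

Start with the genes that are elevated from end to end. Compare carrier and noncarrier long reads after dividing depth by each sample's genome-wide mean, and inspect the variants. If the extra reads contain introns with many more differences than their exons, annotate complete duplicates. Your short reads would have failed to map in those introns, imitating a retrocopy. This suggests older copies whose exons were under purifying selection, although it does not show that they function.

Next, revisit the genes with no long-read excess. Default BLASR can miss genuine retrocopies. Collect the candidate reads, along with clipped and unmapped ones, and realign them with a splice-aware program such as GMAP. Genomic reads that run straight from one exon into the next support your original annotation. Keep this run separate, as it can leave most ordinary genomic reads unmapped.

Finally, check that each proposed structure accounts for all alignments and appears in other carriers. Wherever structural evidence is lacking, report exon amplification and name both possible explanations.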